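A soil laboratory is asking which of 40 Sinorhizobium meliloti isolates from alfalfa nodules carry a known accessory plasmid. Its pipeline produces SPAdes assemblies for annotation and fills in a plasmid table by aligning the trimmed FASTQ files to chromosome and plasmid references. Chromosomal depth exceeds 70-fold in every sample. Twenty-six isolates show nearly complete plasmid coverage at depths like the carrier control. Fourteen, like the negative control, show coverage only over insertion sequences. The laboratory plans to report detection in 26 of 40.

What a negative means follows from the steps between the cell and the table.

First, extraction and sequencing turn DNA into reads, roughly in proportion to its abundance. Expected plasmid depth is therefore about chromosomal depth multiplied by plasmid copies per chromosome. At one copy, a carrier here should have dozens of reads over nearly every plasmid position.

Second, an assembler turns reads into a graph, simplifies it and writes contigs. A whole plasmid can disappear at this stage, from graph and contigs alike. When a table is made by searching those outputs, its negatives must be checked against the reads.

This laboratory's table, however, was made from the FASTQ files. The second stage never touched it, so assembly loss cannot explain any of the fourteen negatives. Their plasmid-specific regions are empty where dozens of reads were expected, and insertion sequences residing elsewhere in the genome account for the remaining coverage.

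The planned calculation is thus correct: 26 / 40 = 65%. The laboratory can report it now, with the plasmid not detected in the reads of the other fourteen.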